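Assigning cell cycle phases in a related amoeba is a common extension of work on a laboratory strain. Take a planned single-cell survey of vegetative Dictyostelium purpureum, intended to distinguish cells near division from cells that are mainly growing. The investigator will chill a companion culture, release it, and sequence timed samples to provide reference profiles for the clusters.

The most synchronous division is not necessarily the most representative. In log-phase, axenic D. discoideum AX3, cytokinesis-cluster markers are enriched for genes peaking 5–7 h after cold-shock release, before the second division. Growth markers and most ribosomal protein genes match about 3 h, close to the first. Cold might distort the first M/S phase, or arrested cells might already have passed a late-G2 program, but both ideas are conjecture. Neither the pattern nor its hours can be assumed in another species.

Sample hourly through two divisions, and chart mitotic genes, ribosomal protein genes and cluster markers with the division counts. Sort genes by their hour of maximum expression, and apply a hypergeometric test to each cluster's overlap with each hour. Check that the proposed dividing cluster has cytokinesis annotations and the proposed growth cluster has translation annotations, then verify both using a PCNA reporter and time since division.

Where cytokinesis markers rise comparably before both divisions, the first run-up is acceptable. Where they rise mostly before the second and ribosomal genes peak near the first, take the second run-up as late G2/M/S and the ribosomal peak as growth.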